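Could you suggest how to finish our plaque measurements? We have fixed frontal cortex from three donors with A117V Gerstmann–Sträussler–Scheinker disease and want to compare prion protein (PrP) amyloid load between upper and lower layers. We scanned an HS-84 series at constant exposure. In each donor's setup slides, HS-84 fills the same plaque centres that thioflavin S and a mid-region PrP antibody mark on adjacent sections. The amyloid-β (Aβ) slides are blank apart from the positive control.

Images like yours arise when an oligothiophene dye binds amyloid filaments and fluoresces, so bright area represents PrP amyloid as long as the dye occupies the PrP cores. That condition can fail in F198S cerebellum, where HS-84 and pFTAA may leave cores unlit while marking a border that is probably Aβ. In your A117V cortex, HS-84 fills independently identified cores, so ordinary thresholding is appropriate.

1. Outline the upper and lower layers using the same anatomical criteria for all donors, leaving out folds and tears.
2. Set a threshold against plaque-free tissue and apply the same rule throughout the series.
3. Inspect the overlays as you normally would, removing lipofuscin and edge artefacts.
4. For each compartment, calculate 100 × core area / sampled tissue area.
5. Present the upper and lower values as a pair for each donor.

If you also want total PrP-immunopositive area, list it separately, since the antibody detects nonamyloid deposits too. Your existing scans are sufficient, and you can begin measuring today.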